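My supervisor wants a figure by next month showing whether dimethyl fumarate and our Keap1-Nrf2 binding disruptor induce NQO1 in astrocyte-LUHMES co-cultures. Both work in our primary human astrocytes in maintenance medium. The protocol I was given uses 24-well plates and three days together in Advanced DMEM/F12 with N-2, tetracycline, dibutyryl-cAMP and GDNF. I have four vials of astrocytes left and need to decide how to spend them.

It is tempting to put all four vials into replicates, but both compounds were validated in a different medium. Advanced DMEM/F12-based medium can turn on astrocytic Nrf2 by itself, leaving Keap1-directed compounds nothing to add. As written, the protocol will probably give bars at 1-fold or just under. Setting vehicle to 1 would erase the clue. One vial therefore goes to checking media.

1. I will seed astrocytes without neurons at the co-culture density. They will spend three days in maintenance medium, the protocol's medium or Neurobasal/B-27 with 20 mM added KCl, the alternative with the most support.
2. About 30 hours before harvest, I will add vehicle or 40 µM dimethyl fumarate. I must confirm that the strongest NQO1 signals are within the linear range, or an assay limit could look like a biological one.
3. I need B = test-medium vehicle / maintenance vehicle, and F = treated / vehicle for each medium. If the maximum is fixed, test-medium F should approximate maintenance F / B. A raised B with F around 1 is my warning of saturation.
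4. Parallel wells get Nrf2 siRNA or non-targeting siRNA. NQO1 answers to other regulators too, so I want to see only the Nrf2 knockdown remove the rise.
5. If the protocol's medium saturates the response, the base gets replaced. I won't spend cells omitting cAMP or GDNF, since the rise occurs without them, and nothing points to N-2 or tetracycline. I am looking for B close to 1 with F retained.
6. I will then run a small co-culture with both compounds, checking neuronal markers, neurites and induction. Its effect size and variance will determine how I use the remaining vials.

I should tell my supervisor that the evidence behind this is slim and comes from a single astrocyte supplier. Neurobasal/B-27 is supported only for astrocytes alone, so I cannot promise it will work with LUHMES cells until step 6 is done.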